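When does a trend belong to the sampling? A lung-function reference pooled across ancestries predicts larger volumes in very old people than any of the earlier group references. Its ancestry mix changes with age, and the curve probably mistakes that change for an effect of ageing.

On strips that separate blood, plasma beside the red cells yields extra protein, and nobody knows why. Moving the cut therefore changes the result without any change in the donor. Both comparisons quietly swap what is being sampled.

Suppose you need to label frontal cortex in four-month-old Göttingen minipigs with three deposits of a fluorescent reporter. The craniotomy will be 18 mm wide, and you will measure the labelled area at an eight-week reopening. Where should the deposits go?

The craniotomy sets your sample, as the cut and the ancestry mix do, and growth may move it. Covered label would then read as shrinking expression. In young Yucatans, remodeling hides lateral cortex over the rostral gyrus within 1–3.5 months, while medial cortex stays exposed. For Göttingens this is a suspicion to test.

1. Provisionally group the deposits medially, spaced front to back and clear of the sagittal sinus and its veins.
2. In the first animal, map vessels on every side and measure their distances from the rim at both surgeries.
3. Trace missing deposits under the bone, trying the lateral rim first.
4. Use the measured shift to place later injections.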